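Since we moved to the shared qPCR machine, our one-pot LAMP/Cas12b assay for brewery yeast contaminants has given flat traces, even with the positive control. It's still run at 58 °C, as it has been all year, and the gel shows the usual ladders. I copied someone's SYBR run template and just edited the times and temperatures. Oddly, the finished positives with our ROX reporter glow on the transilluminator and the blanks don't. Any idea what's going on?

The SYBR template is almost certainly reading the wrong channel. Your ladders and glowing positives show that the chemistry works, but SYBR settings collect green fluorescence and often treat ROX as the passive reference.

Set the reporter to ROX, the passive reference to None, and the quencher to None or nonfluorescent. Check that acquisition is still enabled at 58 °C, every 30 to 60 seconds. To confirm, briefly read an unopened finished positive and blank, then save your own template.

Your old runs may be recoverable if the machine recorded ROX, so look at the raw or multicomponent plot and reanalyse with the corrected settings. If it has no ROX channel, order the same reporter with FAM and a matching quencher, and use the transilluminator meanwhile.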